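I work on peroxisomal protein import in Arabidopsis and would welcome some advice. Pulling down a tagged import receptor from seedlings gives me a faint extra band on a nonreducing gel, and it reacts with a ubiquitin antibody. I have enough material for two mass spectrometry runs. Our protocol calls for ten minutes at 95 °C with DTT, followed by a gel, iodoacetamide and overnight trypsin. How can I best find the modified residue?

Save the seedling material until you have rehearsed on something plentiful. Such receptors can carry ubiquitin on cysteine, and DTT would remove it. Drop iodoacetamide too, because two additions weigh the same as ubiquitin's diglycine remnant.

1. Make thioester and oxyester standards by charging a wild-type E2 and its active-site serine mutant with E1, ubiquitin and magnesium ATP (pH 7.5, 37 °C, 30 minutes). Include tubes lacking ATP.
2. Compare boiled and unboiled portions on a nonreducing gel, as heat losses vary between laboratories.
3. Digest duplicate bands with overnight trypsin or with Arg-C Ultra and Lys-C (pH 5, 37 °C, 3 hours). Mild acidity protects esters, but better diglycine recovery has not been established.
4. Allow +114.0429 Da on cysteine, serine, threonine and lysine, including charges three and four. Accept only accurate, well-localised, ATP-dependent matches.
5. Denature your receptor in SDS at room temperature and use the better digest.

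Expect both standards to be identifiable even after boiling, because partial survival suffices at high abundance. Your faint band has less margin, so a blank result would leave the site unresolved.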